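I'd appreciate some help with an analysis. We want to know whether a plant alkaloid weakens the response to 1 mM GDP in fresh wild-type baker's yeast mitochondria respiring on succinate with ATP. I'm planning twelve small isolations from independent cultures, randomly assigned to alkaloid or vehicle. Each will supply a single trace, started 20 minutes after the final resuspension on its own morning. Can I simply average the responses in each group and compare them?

Yes, the ordinary comparison of two groups is right for this design.

Averaging causes trouble when several aliquots of one fresh preparation are run in succession. GDP roughly doubles respiration in the first trace and raises it only about a quarter in later ones. Whichever condition goes first gets an advantage, and if that is the control, an inert treatment can look inhibitory.

Each of your preparations supplies one trace at the same time after isolation. All twelve measurements are therefore first traces of matched age, and neither group has that advantage. Go ahead as follows.

1. Keep the random assignment, and use the same growth and isolation procedure throughout.
2. Start each morning with a calibrated instrument and a clean chamber free of residual inhibitors. Match the protein concentration, medium, temperature and solvent volume between groups.
3. Begin at 20 minutes as planned, and note the actual time. Give alkaloid and vehicle the same incubation before adding GDP.
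4. Measure a steady rate before and after GDP. Calculate percent stimulation as 100 × (rate after / rate before − 1). Keep the raw rates as well, so that you can see whether the alkaloid shifts baseline respiration.
5. Treat each preparation as one biological replicate, and plot all the individual values. First responses vary widely, so a large one is no reason to exclude a preparation.
6. Calculate the two group means and their difference, with a confidence interval. Welch's t procedure is a reasonable choice, and the width of the interval will show how small an effect you can resolve.

You have no need for preliminary traces or for waiting until the response levels off. Keep all twelve measurements, and report the difference as the alkaloid's effect on the initial GDP response, 20 minutes after isolation.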